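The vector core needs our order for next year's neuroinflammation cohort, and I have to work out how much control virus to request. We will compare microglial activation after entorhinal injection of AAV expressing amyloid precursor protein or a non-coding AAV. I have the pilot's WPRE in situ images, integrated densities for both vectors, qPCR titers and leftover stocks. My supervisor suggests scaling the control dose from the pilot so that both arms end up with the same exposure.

The order depends on the dose, and the dose depends on what I accept as evidence of exposure. Multiplying by the ratio of pilot densities would be easy, but it would probably overdose the controls. RNA that encodes nothing tends to show up as scattered points, while a translated message floods the cell body. Nuclear retention or faster breakdown is the likely reason. The control can remain dimmer even at a higher dose, and even when the coding vector destroys neurons. Extra null vector can also provoke gliosis, which is the very outcome we plan to measure.

Here is how I will reach a number.

1. I will measure both stocks by droplet digital PCR and start from equal genome doses. The qPCR values could differ from those titers by around twofold.
2. I will record now that dim, dotted control labeling is acceptable. We will neither divide microglial scores by WPRE density nor drop animals at a common intensity cutoff.
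3. I will reset the pilot threshold against uninjected tissue so that solitary points are detected.
4. I will enclose the labeled cells on each serial section and calculate coverage as enclosed entorhinal area over total entorhinal area. Positive-pixel area would just reward filled cells.
5. I will examine both constructs at high power with a nuclear stain, keeping density comparisons within each construct.
6. Because equal exposure is central here, I will request a small early collection for tissue vector DNA, before any degeneration.

If coverage and DNA agree between arms, the dose stays matched, and I order dose per injection × number of injections, plus loading losses. If label is missing or misplaced, I check the surgery and assay first.

The expected dimness comes from limited evidence and gives me no conversion factor. These safeguards are also unvalidated, which makes our own DNA check worth the effort.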